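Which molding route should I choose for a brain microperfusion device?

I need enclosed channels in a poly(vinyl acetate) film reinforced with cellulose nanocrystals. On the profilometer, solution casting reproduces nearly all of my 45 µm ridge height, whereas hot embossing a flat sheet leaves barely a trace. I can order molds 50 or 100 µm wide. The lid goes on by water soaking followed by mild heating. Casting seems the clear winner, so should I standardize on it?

Picking the deepest dry profile is the usual approach, but it misses what sealing does: a cast channel retains only around 25–50% of that depth. Combine your two routes. Cast and dry, then heat-press the film while it is still on its mold, at 90 °C for one hour, and cool before demolding. Slightly shallower grooves will then hold their shape. Compare sections after bonding. Order the 50 µm mold, since 100 µm channels can close in tissue despite pressing, and verify lasting flow because implant evidence is sparse.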